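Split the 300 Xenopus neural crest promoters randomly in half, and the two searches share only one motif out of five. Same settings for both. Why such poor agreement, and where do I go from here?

Most likely, 150 promoters per half gives too little power, so the strongest motif turns up twice and the remaining slots fill with weak signals or noise. Many programs return five motifs if you ask for five, whether or not they are significant.

First check that the disagreement is real. Compare the two sets with Tomtom, since shifted or reverse-complemented versions can look different. Then take each half's motifs and test their enrichment in the other half with SEA or AME, against GC-matched Xenopus promoters. Confirming a motif takes much less data than discovering it, so real ones will often pass.

For those that fail, see which genes supply the sites. Long, nearly identical matches in a few promoters suggest repeats or duplicates. Mask repeats and, if this is X. laevis, keep only one of each L and S homeologue pair. Check the shared motif too, since homeologues split between halves can create false agreement.

Then run discovery on the full cleaned set, and keep significant motifs that also recur across about ten random splits. Searching a few equally sized random promoter sets will show you what noise scores.

If little survives, test known Sox, TFAP2, Pax3 and Zic matrices directly, and move to neural crest ATAC-seq peaks if available, because much of this regulation lies in enhancers.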